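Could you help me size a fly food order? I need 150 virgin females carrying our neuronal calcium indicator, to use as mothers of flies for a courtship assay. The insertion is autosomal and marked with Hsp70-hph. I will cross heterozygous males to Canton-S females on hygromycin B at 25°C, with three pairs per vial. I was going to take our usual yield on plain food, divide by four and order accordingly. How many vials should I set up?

Each usable female must inherit the insertion and then make enough resistance enzyme to survive development. Dividing by four covers inheritance and sex only. Uninduced Hsp70-hph may leave carriers poorly protected, so your order could fall well short, and weaker drug risks non-carriers.

Plan on a 37°C water bath for 30 minutes on days 1, 3, 5 and 7, with vials three-quarters submerged. Then remove the parents and collect through day 21.

First, run your cross and Canton-S alone over several doses including vehicle, heated and unheated, with four vials each. This matters because insertion sites differ and the hygromycin evidence comes from just one. Pick the lowest dose that kills all non-carriers while sparing carriers, and verify survivors by PCR.

Let Y be adults per heated vehicle vial. Carrier survival, s, is twice the heated drug yield divided by Y. You need 150 / (Y × s / 4) vials. If Y were 60 and s were 0.9, that would mean 12, plus spares for missed virgins and infertile crosses.

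Rear the courtship generation without drug or heat, since behavioural effects are not established.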